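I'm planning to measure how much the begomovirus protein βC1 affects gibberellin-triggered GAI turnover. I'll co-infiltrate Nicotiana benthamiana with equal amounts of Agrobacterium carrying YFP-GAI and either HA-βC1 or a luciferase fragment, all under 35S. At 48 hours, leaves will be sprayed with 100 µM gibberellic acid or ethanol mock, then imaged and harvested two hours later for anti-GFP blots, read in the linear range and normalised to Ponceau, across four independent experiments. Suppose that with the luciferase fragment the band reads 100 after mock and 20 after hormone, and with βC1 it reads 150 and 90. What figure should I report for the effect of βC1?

The band reports how much YFP-GAI is present, which reflects both synthesis and destruction. Could βC1 simply increase production? It can suppress silencing, so I would not attribute the rise from 100 to 150 to stabilisation. However, a production difference cancels when I compare each hormone sample with its own mock. If βC1 left turnover untouched, 150 should fall to about 30, yet it falls to 90. Production would have to change sharply and specifically after spraying to explain that, which is unlikely with 35S over two hours.

Could the extra substrate saturate degradation? That seems unlikely with only 1.5 times as much, and the βC1 leaves lose fewer units, 60 against 80, so even a fixed capacity would not fully explain it.

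I would report that βC1 halves the gibberellin-induced loss of YFP-GAI at two hours, from 80% to 40%. Equivalently, 60% remains instead of 20%, a threefold greater retention, calculated within each experiment. I would avoid the raw 4.5-fold ratio, which includes the baseline difference, and would not quote a half-life from one time point with synthesis continuing.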